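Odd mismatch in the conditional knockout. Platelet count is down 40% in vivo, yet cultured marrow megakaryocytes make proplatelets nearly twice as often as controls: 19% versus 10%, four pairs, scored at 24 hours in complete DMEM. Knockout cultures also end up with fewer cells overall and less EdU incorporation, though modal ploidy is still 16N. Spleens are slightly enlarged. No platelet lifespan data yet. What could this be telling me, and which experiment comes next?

I'd first suspect that the extra proplatelets reflect a less crowded culture. Your knockout wells have fewer cells and less proliferation, so their megakaryocytes see less spent medium and different levels of secreted factors, either of which can change extension. The percentage could also be inflated by loss of immature cells, leaving a more mature population even with the same modal ploidy. Another possibility is that knockout cells linger in G1, when proplatelets appear to form, which could explain both less EdU and more extension.

The next experiment is therefore a density-matched comparison. Enrich both genotypes, replate equal numbers of viable megakaryocytes in fresh medium at about 2,500, 7,500 and 20,000 per cm², and include wells with conditioned medium swapped between genotypes. Score blind at 8, 24 and 48 hours, recording absolute numbers, CD42 expression and the full ploidy distribution. If the gap closes or follows the medium, it comes from the culture environment. If it persists at matched density and maturity, an intrinsic effect becomes credible.

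In that case, try holding both genotypes in G1 straight after enrichment, using serum-free medium or 50 nM palbociclib, alongside complete medium with vehicle. Controls catching up by 24 hours while knockouts barely change would support the G1 explanation. The response varies between labs, so check that your controls extend more and stay viable.

The low platelet count needs its own explanation. Reduced megakaryocyte supply fits your EdU result best, with the larger spleen reflecting compensatory hematopoiesis. Faster clearance or splenic pooling comes next, although slight enlargement alone is unlikely to explain a 40% drop. If the extension phenotype holds up, consider premature release into the marrow space, as occurs with WASp deficiency.

Save a femur and the spleen from the same mice, and stain for GPIb plus endomucin or laminin. Fewer marrow megakaryocytes would support a supply problem, while platelet fragments outside the sinusoids would suggest misplaced release. Meanwhile, measure lifespan in another four or five pairs by in vivo biotinylation, sampling daily for five days. Normal survival points toward production, while shortened survival calls for transferring labeled knockout platelets into controls to see whether the defect travels with them.

If you use Pf4-Cre, check EdU separately in CD41-positive and CD41-negative cells. Most dividing cells in these cultures aren't megakaryocytes, so a broad drop would suggest an indirect effect or recombination outside the lineage.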